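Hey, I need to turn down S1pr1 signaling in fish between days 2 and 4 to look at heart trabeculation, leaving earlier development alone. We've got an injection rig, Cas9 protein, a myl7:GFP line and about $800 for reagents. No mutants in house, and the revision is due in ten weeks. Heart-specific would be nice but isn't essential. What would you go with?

I'd use TY52156 in the water from 48 to 96 hpf. It gives you the timing you need and fits your budget and deadline. Although sold against mammalian S1PR3, it appears selective for S1pr1 in zebrafish at 100 µM. Pilot 10, 30 and 100 µM on dechorionated embryos, watching for toxicity and brain bleeding. Follow the supplier's solubility instructions, match the vehicle and refresh daily. Avoid relying on FTY720 or VPC23019, which can hit several S1P receptors.

That selectivity isn't firmly established, so inject 150 to 300 pg of s1pr1 mRNA at the one-cell stage and treat from 5.5 to 24 hpf. Your dose should rescue that overexpression phenotype, but not those of other S1P receptors. If the quotes allow, confirm with W146 or Ex26, checked the same way.

Image myl7:GFP ventricles by confocal at 96 hpf, stopping the hearts with tricaine just beforehand, and score blind, using about 15 fish per group from three clutches. Record heart rate, contraction and flow first, because poor flow alone reduces trabeculation and reviewers will ask.

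For genetic support, inject Cas9 with three synthetic guides against s1pr1 and verify cutting. These crispants lose function from the start, so check that their hearts look normal at 48 hpf. They also become your fallback if the drugs do nothing. Order guides and compounds together, pilot by week three, and keep weeks four to eight for replicates.

I'd skip heart specificity, since a stable line won't be ready in ten weeks. If a reviewer insists, mosaic myl7-driven Cas9 is possible with borrowed plasmids, but it starts before day 2.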